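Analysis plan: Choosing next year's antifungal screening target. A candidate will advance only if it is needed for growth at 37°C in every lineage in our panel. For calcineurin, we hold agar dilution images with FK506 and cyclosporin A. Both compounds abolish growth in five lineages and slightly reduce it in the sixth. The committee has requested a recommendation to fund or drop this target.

We will withhold the recommendation until deletions are tested. Both compounds, despite separate binding partners and success elsewhere, may inhibit incompletely in lineage six, making a broadly useful target look dispensable. We will compare two independent calcineurin deletions per lineage with their parents at 24°C and 37°C, expecting greater damage than the drugs caused in lineage six. That expectation rests on sparse evidence. Because residual mutant growth on agar can also mislead, rejection will require substantial mutant growth at 37°C in triplicate shaken cultures followed for up to 96 hours.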